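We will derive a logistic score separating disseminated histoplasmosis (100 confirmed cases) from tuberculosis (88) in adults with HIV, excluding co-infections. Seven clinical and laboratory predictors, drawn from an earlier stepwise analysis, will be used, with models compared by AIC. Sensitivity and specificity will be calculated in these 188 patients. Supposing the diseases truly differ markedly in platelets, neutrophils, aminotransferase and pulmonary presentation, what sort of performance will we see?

Sensitivity and specificity will be measured in the patients used to fit the score, so they will tend to flatter it. The amount depends on how much freedom the model has to fit noise. With 88 patients in the smaller group and seven predictors, there are about 12 per predictor, and the underlying differences are assumed to be large. Most of the separation will therefore be real. Optimism should be roughly 0.01 to 0.03 in the area under the ROC curve and a few percentage points in sensitivity and specificity, somewhat more if the earlier stepwise selection used these same patients. We will estimate it by bootstrapping, repeating any selection and cut-off choice made in these data, and report corrected figures alongside the apparent ones.

We should see good discrimination, with sensitivity and specificity plausibly around 80 to 90% as a rough estimate, depending on the cut-off and the overlap between diseases. Performance in similar new patients with one of the two infections should be only modestly lower.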